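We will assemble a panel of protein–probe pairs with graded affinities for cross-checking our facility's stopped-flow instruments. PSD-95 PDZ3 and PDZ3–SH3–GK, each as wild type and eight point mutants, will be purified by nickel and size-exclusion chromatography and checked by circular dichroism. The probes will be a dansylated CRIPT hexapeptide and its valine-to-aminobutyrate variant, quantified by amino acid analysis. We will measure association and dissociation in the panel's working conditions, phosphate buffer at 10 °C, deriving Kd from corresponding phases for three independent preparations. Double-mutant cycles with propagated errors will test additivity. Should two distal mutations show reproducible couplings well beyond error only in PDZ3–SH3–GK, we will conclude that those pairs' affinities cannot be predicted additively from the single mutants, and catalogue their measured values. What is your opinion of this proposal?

Consider what a protein molecule goes through here. It is purified, waits in cold phosphate buffer, and then meets the peptide within milliseconds. Size exclusion removes aggregates, and circular dichroism checks for gross unfolding, so we have reasonable grounds to think it arrives folded. A mild wait at 10 °C is unlikely to change that, and phosphate holds its pH well on cooling. These are also the conditions the molecule will meet when the panel is used, so we are not extrapolating to another setting.

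Once the peptide binds, the larger construct may rearrange or populate more than one conformation, giving several kinetic phases. Dividing a dissociation rate from one process by an association rate from another could manufacture a coupling. The plan pairs corresponding phases, however, which addresses that risk. A constant obtained this way may differ from the overall equilibrium value, but it remains a suitable benchmark for instruments measuring the same phase.

The peptide carries a dansyl group that could contribute to binding. That would matter if we were describing native CRIPT recognition, but the labelled peptide is itself our reference material. Amino acid analysis secures its concentration, and a consistent concentration error for any one reagent largely cancels around a double-mutant cycle. Independent preparations and propagated errors make a poor batch or accumulated noise an unlikely source of a large coupling.

Finally, we should check how far the conclusion reaches. Distal coupling seen only in PDZ3–SH3–GK could reflect domain contacts, shifted conformational populations or subtle structural changes. These measurements would not distinguish those explanations, but the proposal claims none of them. Under each, adding the single-substitution effects on binding energy fails to predict the pair, and the measured value is the right one to record.

I would go ahead as planned. I am fairly confident that the risk of a misleading catalogue is low, because the claim is confined to the pairs and conditions actually measured.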